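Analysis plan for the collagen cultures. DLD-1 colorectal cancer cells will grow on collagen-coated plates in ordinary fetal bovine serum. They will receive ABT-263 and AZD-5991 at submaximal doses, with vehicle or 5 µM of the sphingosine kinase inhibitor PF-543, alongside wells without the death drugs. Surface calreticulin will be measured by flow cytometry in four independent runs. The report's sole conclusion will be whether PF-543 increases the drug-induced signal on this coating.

Micromolar PF-543 inhibits both SphK1 and SphK2, which becomes a problem when a result is used to say which enzyme matters. This report asks only whether the compound increases the signal, and that answer stands whichever enzyme is responsible. The planned dose and serum are therefore appropriate.

For each run, we will divide the signal with death drugs plus PF-543 by the signal with death drugs plus vehicle. We will report the geometric mean ratio with its 95% confidence interval, and conclude that PF-543 enhances the response if the interval lies above 1.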